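Dead yeast can glow red. This matters when cells receive mating pheromone together with sorbitol, a combination that kills many of them for unknown reasons. With red and green reporters for the two responses, the corpses seem to have chosen just one, although living cells can mount both.

Likewise, deleting an inhibitory receptor subunit in the adult mouse hypothalamus is meant to make neurons more excitable. Over weeks it can kill them, probably by overexcitation, so obesity attributed to altered signalling may reflect missing tissue. Each experiment damages the cells it relies on and still returns a believable answer.

**Exercise**

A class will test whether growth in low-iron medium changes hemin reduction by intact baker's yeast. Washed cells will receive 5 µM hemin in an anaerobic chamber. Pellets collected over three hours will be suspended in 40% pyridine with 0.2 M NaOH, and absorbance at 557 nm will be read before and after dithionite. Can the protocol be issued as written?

**Solution**

The question concerns intact cells, yet they meet concentrated solvent before anything is measured. Such exposure can break cells down, and the consequences get counted as their normal activity.

Pyridine takes the place of the combined stimulus or the deletion, and the ferrous peak is the believable answer. In yeast, 40% pyridine makes that peak grow, probably as reductants escape through damaged membranes. The class would overestimate reduction and might mistake a difference in fragility for iron regulation. Unlike dead cells under a microscope, the unwanted contribution cannot be excluded afterward, and no correction is established.

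Change the concentration that touches the cells, because 10–20% gives fairly steady readings despite the NaOH. Suspend each pellet in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes, then centrifuge at once. Combine 500 µL of supernatant with 125 µL of phosphate-buffered saline and 375 µL of the 40% reagent, reaching 20% only after the cells are gone.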